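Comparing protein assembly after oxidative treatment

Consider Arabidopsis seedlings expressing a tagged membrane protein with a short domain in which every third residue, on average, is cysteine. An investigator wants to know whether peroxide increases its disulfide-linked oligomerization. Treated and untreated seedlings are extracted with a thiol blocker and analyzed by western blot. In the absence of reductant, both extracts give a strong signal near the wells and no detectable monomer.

The missing monomer in the untreated extract means that the readout is saturated. Extra disulfides cannot shift subunits that are already oligomeric, and total reduction would erase any difference. Instead, expose matched aliquots to graded β-mercaptoethanol, provisionally 0 to 30%, with equal heating and timing. Sparsely linked subunits should emerge first, although conventional reducing doses may release only some. Calculate oligomer/(monomer + dimer + oligomer), and compare independent extracts at a dose leaving both forms in the control. This measures reductant resistance rather than the oligomer fraction inside seedlings.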